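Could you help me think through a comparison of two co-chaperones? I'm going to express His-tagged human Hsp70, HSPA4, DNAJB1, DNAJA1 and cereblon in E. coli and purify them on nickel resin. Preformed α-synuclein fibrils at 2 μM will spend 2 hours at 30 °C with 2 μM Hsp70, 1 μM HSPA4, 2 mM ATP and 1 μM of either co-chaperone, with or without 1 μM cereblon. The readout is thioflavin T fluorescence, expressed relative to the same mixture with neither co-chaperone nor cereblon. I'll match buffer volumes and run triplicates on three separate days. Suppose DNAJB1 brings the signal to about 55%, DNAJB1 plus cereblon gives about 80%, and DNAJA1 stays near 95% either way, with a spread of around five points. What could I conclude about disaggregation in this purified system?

Thioflavin T is an indirect measure of fibrils, so I would first ask whether the added proteins could supply some of the signal. Hsp70 and HSPA4 are the same in every mixture. Cereblon would have to contribute about 25 points of fluorescence to explain the rise from 55% to 80%, but it would then also lift the DNAJA1 mixture to about 120%. That mixture stays at 95%, so cereblon background is not a credible explanation. Any fluorescence from DNAJB1 itself would only make you underestimate its activity.

The 45-point fall with DNAJB1 and the 25-point reversal are both large against your five-point spread. DNAJA1's five-point fall is within it, leaving essentially no activity for cereblon to inhibit.

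You could conclude that DNAJB1 supports fibril disaggregation by Hsp70 and HSPA4, as measured by loss of thioflavin T signal, whereas DNAJA1 does little or nothing under these conditions. Cereblon inhibits the DNAJB1-dependent reaction, cutting the two-hour signal loss from about 45% to 20%, a reduction of a little over half.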